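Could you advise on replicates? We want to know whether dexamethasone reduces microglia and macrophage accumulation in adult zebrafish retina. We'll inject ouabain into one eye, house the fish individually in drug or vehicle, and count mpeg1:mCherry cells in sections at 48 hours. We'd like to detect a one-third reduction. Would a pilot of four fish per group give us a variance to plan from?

A rough one, but first consider what would be varying. You recognise your cells by a gene's activity, in tissue where their state is changing sharply. Under those conditions, altered cells can fall below detection while remaining in place. In mice whose microglia develop without the actin regulator Arp2/3, a subset loses much of the standard marker CD11b, for unknown reasons, and routine selection risks discarding the most changed cells.

Your pilot would similarly mix cell number with reporter expression, and run low. Should the drug also alter expression, you could miss a real reduction or find a false one. Extra fish wouldn't cure that.

At 24–72 hours after ouabain, mpeg1:mCherry misses many cells that look like macrophages, although it marks essentially all leukocytes in healthy retina. Base the pilot on L-plastin staining instead, including cells whatever their reporter status. Use three or four non-adjacent 5 µm sections per fish, and express counts per 100 µm of retinal length. In both groups, confirm that Mpx-positive neutrophils are rare and that H&E shows mainly macrophages. Then calculate your sample size from the between-fish variance of those L-plastin counts.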